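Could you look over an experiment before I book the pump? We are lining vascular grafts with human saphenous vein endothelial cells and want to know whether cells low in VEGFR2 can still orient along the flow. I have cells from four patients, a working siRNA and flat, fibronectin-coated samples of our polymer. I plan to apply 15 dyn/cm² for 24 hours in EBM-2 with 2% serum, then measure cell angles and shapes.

A quick run could declare VEGFR2 unnecessary when that is true only of your perfusate. Umbilical vein cells tolerate its knockdown in EBM-2 with 2% serum, although shear still triggers its phosphorylation there. In M199, with or without added growth supplements, knockdown leaves them rounder and poorly aligned. This is sparsely documented and unconfirmed for saphenous cells, so build in a check.

Give each patient's cells control, VEGFR2 or Tie-2 siRNA. Tie-2 is your likeliest positive control, as umbilical cells rely on it in either medium. Four hours before shear, move half the samples into M199 and half into EBM-2. Keep 2% serum and your planned shear throughout, and inspect the Tie-2 samples in M199 for detachment.

Outline over 500 cells across at least five fields per sample. Calculate long axis over short axis, and count parallel and perpendicular cells separately. Then test the medium-by-siRNA interaction on sample summaries, accounting for patient. If the media disagree, report both answers. Neither alone establishes what an implanted graft will need.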